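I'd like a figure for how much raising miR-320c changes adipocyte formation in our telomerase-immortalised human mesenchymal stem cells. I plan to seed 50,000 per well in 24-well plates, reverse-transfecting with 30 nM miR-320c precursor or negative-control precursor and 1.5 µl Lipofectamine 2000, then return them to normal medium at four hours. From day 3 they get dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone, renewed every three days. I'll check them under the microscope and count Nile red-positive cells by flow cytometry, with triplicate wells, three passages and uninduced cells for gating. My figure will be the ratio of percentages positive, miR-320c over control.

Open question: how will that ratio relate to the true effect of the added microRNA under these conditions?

If this ratio came out wrong with every control looking fine, I would first suspect the step between the well and the cytometer. Very lipid-rich cells can float during centrifugation or rupture during handling, and uninduced gating controls cannot show that. If miR-320c produced fatter cells, that arm would lose more positives and the effect would be understated.

The size of that loss depends on maturity. From the densities of fat and cytoplasm, a cell needs to be roughly a third lipid by volume before it floats. Immortalised mesenchymal cells induced for a week or so generally contain multiple small droplets, and most should still pellet. Modest losses shared by both arms also largely cancel. For illustration, true values of 40% and 20%, with a tenth of the positives lost from each, read as 37.5% and 18.4%, still about twofold. Serious distortion needs heavy, unequal loss, which becomes plausible in long cultures with large, coalesced droplets that you would see under the microscope.

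Transfection itself could also alter differentiation, through lipid toxicity or a response to synthetic RNA. However, both arms receive the same reagent and RNA dose, exposure lasts only four hours, and induction starts three days later. That shared effect is part of your stated conditions and is unlikely to create a difference between the arms.

I would expect the ratio to be a fair estimate of the added microRNA's effect on the proportion of cells that become lipid-positive, relative to the control precursor. Fix the harvest day in advance, while the droplets are still small, handle the cells gently and use the same gate for both arms. If you extend to heavily lipid-laden cultures, count stained cells in the well instead. Report both percentages with the ratio, since the control percentage limits how large the fold increase can be.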